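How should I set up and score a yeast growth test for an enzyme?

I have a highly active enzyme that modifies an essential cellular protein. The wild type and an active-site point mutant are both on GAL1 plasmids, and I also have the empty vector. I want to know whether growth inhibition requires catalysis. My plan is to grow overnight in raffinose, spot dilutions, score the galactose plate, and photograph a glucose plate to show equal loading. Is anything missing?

Score both plates, beginning with glucose. Repression leaks, so a potent wild type may inhibit there already, while full induction may let a weakened mutant inhibit too. Galactose alone could hide the entire difference.

Replace the raffinose with selective glucose medium to limit selection for suppressors, and use several fresh transformants. From an OD600 of 1.0, make fivefold dilutions and spot 4 µL of all three strains on each sugar. After three to five days at 30°C, judge them against the vector:

- If wild type alone is impaired on glucose, that supports a requirement for catalysis, even when both constructs fail on galactose.
- If both are healthy on glucose, compare them on galactose. Should neither grow there, the test is saturated, and you need a titratable promoter.
- If both fail on glucose, lower the copy number or promoter strength.

Your assurance of loading comes from matched densities and agreement among transformants. Check that a short induction yields mutant protein. The evidence for this behavior is qualitative and limited to a few related enzymes, so let your own two plates decide.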